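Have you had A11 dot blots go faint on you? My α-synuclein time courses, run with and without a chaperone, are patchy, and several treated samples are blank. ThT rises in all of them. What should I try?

Faint, patchy blots are a common problem with A11, and I'd suspect detection before concluding that the chaperone removes oligomers. Rising ThT shows that fibrils form, but says little about how much A11-reactive material is present. These are the causes I'd consider, likeliest first:

- The signal is near the detection limit. Oligomers are usually a small fraction of the protein, and A11 lots vary. Load 1 to 2 µg per spot, block in 5 to 10% milk, and use about 1 µg/mL antibody overnight at 4 °C, keeping Tween at 0.01%.
- Protein is being lost. α-Synuclein washes off membranes easily, so use low-binding tubes and 0.2 µm nitrocellulose, and let spots dry fully. Try 0.4% paraformaldehyde for 30 minutes before blocking, alongside an unfixed strip in case it affects the epitope.
- You are missing the oligomer window. A chaperone can shift it, so sample each reaction through its own late lag and early growth phases. Spot immediately, without freezing.
- The chaperone is hiding the epitope or really lowering oligomer levels. Add it to an A11-positive sample just before spotting. An immediate loss of signal suggests masking.

You can separate these in one run by spotting duplicate membranes, one for A11 and one for total α-synuclein. Include your time course, that late-addition sample, fresh monomer, fibrils and a known positive, such as prefibrillar Aβ oligomers. Add chaperone alone too, because A11 recognises some heat shock proteins.

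If the positive control is faint, change the conditions or antibody lot. Patchy total α-synuclein means loading or retention is at fault. If both look good, late addition has no effect and treated samples stay blank throughout, the loss of A11-reactive oligomers is probably real.

If A11 stays unreliable, try a sandwich ELISA using the same α-synuclein monoclonal for capture and detection, after spinning out fibrils. Size exclusion followed by denaturing immunoblots is better if masking is the problem.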